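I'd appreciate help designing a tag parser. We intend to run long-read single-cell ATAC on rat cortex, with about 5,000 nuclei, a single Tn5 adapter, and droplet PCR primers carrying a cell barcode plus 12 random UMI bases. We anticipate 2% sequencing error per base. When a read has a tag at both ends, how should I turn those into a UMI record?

Start with whether you have two identifiers or two readings of one. DNA that begins and ends in complementary sequences can form a hairpin, and extension from that hairpin writes information from one end onto the other. Your adapters offer the pairing, and the barcode and UMI are probably what gets copied. Simply joining the UMIs into a 24-base identifier would waste that redundancy, while an error in either half would create a spurious new label.

In this kind of library, most dual-barcode reads are normal molecules with two copies of one UMI. Plan for about four fifths, although your platform may differ.

Have the parser reverse-complement one tag, reconcile the cell barcodes, and calculate the edit distance between UMIs. Don't require identity, since your error rate leaves only about 62% of true pairs exactly alike. Place the cutoff between the peak at zero and the broad peak around 7–8, where few pairs pass after shuffling within cells. Below it, record one consensus UMI, using base qualities to settle disagreements. Above it, keep the read and record both UMIs unchanged.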